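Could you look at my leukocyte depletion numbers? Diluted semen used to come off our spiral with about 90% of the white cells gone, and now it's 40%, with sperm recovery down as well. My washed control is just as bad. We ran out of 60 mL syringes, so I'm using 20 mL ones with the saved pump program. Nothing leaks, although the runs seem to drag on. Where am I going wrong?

Your pump is most likely still set for the 60 mL syringe. It calculates plunger speed from the barrel's inner diameter, roughly 27 mm for a 60 mL and 19 to 20 mm for a 20 mL, so you're getting about half the displayed flow. That weakens inertial focusing, which explains the poor depletion, the lower recovery and the long runs.

Select the correct syringe brand and size, or enter the manufacturer's inner diameter, then recheck the flow rate and target volume. To confirm, collect buffer from both outlets for two minutes before and after the change and weigh it, taking 1 g as 1 mL. The total should roughly double. Then run your washed control, which should return to about 90% depletion.

If the diameter is right but flow is still low, check that the smaller barrel is clamped firmly and the drive isn't slipping, then flush the chip and lines for a partial blockage. If total flow is right but sorting stays poor, compare the outlet volumes with your old runs and look for a bubble or debris at the fork.

Save a separate program named for each syringe size. If the smaller syringes mean more refills, divert the first output after every restart, since cells sort poorly until the flow settles.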